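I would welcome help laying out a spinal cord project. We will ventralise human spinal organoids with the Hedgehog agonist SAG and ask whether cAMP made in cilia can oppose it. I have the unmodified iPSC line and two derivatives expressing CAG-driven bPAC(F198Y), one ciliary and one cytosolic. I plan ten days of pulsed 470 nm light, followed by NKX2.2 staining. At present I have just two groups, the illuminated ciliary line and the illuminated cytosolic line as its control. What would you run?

I would expand the design so that you find out what the cytosolic enzyme does before using it as a baseline. In human forebrain organoids ventralised by GPR161 loss, strongly expressed bPAC lit for two weeks reduces ventral progenitors whether it is ciliary or cytosolic. That result is not established for spinal tissue or for ventralisation by an agonist, so neither rescue nor an inactive cytosolic line can be taken for granted in your cultures. With only your two groups, a match could mean that both enzymes worked or that neither did.

1. Differentiate all three lines together, with the same SAG exposure.
2. Divide each bPAC line into illuminated and dark cultures. Keep the dark ones shielded during feeding as well as incubation.
3. Put the unmodified parent under the LEDs with the others. Use the intended light dose for all ten days, since a short pilot would answer a different question.
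4. Stain the groups together and count the NKX2.2-positive fraction in each organoid.
5. Compare the illuminated cytosolic line with the illuminated parent. A lower fraction in the cytosolic line means that it is not inert, and using it as your baseline would understate or conceal a ciliary effect.
6. Calculate each construct's light response as its dark fraction minus its illuminated fraction. F198Y has low residual activity in darkness, which is one reason to give each line its own reference.
7. Match the claim to the outcome. If both lines respond, report that ciliary activation is sufficient to oppose SAG, without saying that the cAMP must be ciliary. If the ciliary line is rescued while the cytosolic line stays as ventral as its lit parent, you have shown specificity at these settings and can use that line as a negative control.

Go ahead with these five groups, and budget for the cytosolic line as a treatment in this first run.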